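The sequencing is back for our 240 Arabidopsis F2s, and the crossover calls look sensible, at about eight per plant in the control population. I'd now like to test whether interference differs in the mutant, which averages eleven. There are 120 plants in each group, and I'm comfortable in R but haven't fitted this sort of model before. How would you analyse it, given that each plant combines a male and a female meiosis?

I'd fit a gamma renewal model by maximum likelihood, treating each F2 chromosome as the sum of two independent gametes. Crossovers from different meioses don't interfere, so fitting pooled distances directly underestimates interference. Packages such as xoi are useful, but their standard gamma fits assume single meiotic products.

The easiest route is to approximate that likelihood by simulation. Use simcross to generate gametes across a range of interference strengths, add them in pairs, and apply your marker resolution and calling filters. Find the values that best reproduce crossover counts and spacings per chromosome. Work on each genotype's own genetic map, because eleven crossovers will sit closer together than eight even with unchanged interference. Bootstrap whole plants about 1,000 times for a confidence interval on the difference, and check that you can recover known parameters with 120 plants.

Male Arabidopsis meiosis has more crossovers, so use published sex-specific maps for the control and try several ratios for the mutant. Also allow a noninterfering fraction, since extra class II crossovers could explain your increase, although you may struggle to separate that from weaker class I interference.

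As a simple check, measure segments running from one homozygote through heterozygous and back to the same homozygote, which must be double crossovers in one gamete, and compare them with no-interference simulations. Sex-specific conclusions would need reciprocal backcrosses.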